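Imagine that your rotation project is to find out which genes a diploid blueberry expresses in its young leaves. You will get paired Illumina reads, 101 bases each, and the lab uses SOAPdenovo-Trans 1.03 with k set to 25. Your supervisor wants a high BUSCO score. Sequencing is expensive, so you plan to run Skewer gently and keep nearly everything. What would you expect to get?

You would get more reads and about half the BUSCO genes you could have had with strict trimming. I know that sounds backwards. With Trinity or Trans-ABySS your instinct would be fine, since going gently usually buys a few extra genes. With this assembler at this k, it is very costly.

Why? Perhaps bad bases tangle the graph, or perhaps it comes down to how each trimmer removes adapters. That part is unsettled.

We do know what fixes it, so write this down. Run Rcorrector on its defaults. Then run Trimmomatic, clipping adapters first, with SLIDINGWINDOW:4:15 and MINLEN:30. That cuts a read where the average quality across four bases drops below fifteen, and drops anything shorter than thirty bases. You may watch almost a quarter of your reads vanish. Let them go.

And don't write off the assembler. Feed it strictly filtered reads at k = 21, or with several k-mers, and it can tie or overtake Trinity on completeness. So correct, trim strictly, and put those settings up against Trinity on your own leaves.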